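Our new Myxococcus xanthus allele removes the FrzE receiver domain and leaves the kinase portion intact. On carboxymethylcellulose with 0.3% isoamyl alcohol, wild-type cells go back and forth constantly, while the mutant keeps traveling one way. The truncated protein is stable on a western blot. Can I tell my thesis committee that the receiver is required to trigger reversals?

That conclusion would probably mistake a brake for an activator. Receiver mutants reverse more than wild type under mild stimulation but almost stop under strong stimulation, apparently because signaling becomes excessive.

Titrate both strains and a kinase null from zero to 0.3%, sampling closely near 0.075%, and look for the mutant starting above wild type before falling below it. Then delete the amplifier gene frzZ in your mutant and repeat the high dose. If weakening the pathway brings reversals back, infer too much signal. Too little signal predicts no rescue.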